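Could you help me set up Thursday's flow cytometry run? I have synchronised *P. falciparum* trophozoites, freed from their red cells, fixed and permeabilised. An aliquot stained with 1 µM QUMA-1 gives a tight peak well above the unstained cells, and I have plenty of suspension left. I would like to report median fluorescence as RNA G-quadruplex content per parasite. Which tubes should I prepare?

Include nuclease-treated tubes, because the cytometer sums light from the entire parasite. Although QUMA-1 favours RNA in human cells, limited imaging evidence suggests that nuclear DNA supplies much of its signal here, so your median would overstate RNA.

Incubate aliquots for one hour at 37°C with buffer, DNase (about 0.12 U/µl), RNases A and T1, or both treatments. Add QUMA-1 and DAPI, using DAPI loss to confirm DNA digestion. From the medians, estimate the RNase-sensitive share as (buffer − RNase)/(buffer − unstained). Only fluorescence that RNase removes and DNase spares counts as candidate RNA quadruplex signal.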